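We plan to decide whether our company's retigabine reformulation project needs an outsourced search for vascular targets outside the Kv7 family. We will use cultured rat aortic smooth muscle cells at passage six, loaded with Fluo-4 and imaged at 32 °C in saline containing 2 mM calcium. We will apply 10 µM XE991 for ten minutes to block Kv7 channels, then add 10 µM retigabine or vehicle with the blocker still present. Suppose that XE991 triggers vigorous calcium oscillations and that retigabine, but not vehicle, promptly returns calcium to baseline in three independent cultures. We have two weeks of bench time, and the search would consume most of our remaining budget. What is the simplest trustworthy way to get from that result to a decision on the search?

Your result would suggest a target outside Kv7, but only if XE991 kept those channels blocked. Vehicle controls and three cultures make spontaneous fading or an addition artefact unlikely. The oscillations also suggest that your passaged cells retain Kv7 channels, but they do not establish complete block, since losing part of the current could be enough to reach threshold.

That gap matters because XE991 preferentially inhibits activated channels, so ten minutes near the resting potential may spare some, even at 10 µM. Retigabine could open those, hyperpolarise the cells and silence the oscillations entirely through Kv7. Alternatively, it could inhibit calcium entry or release directly. Both would give your trace, and more blocker would leave you relying on the same assumption.

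You can separate these more cleanly by removing the ability of potassium channels to repolarise the cells. In high external potassium, the membrane sits near a depolarised potassium equilibrium potential, so opening Kv7 channels should do little, whereas a calcium channel inhibitor should still work.

Hold the money and run that test in three cultures. Substitute potassium for sodium to reach 60 mM, keep XE991 present, and compare 10 µM retigabine with time-matched vehicle on the sustained calcium plateau, alongside your original experiment. As the one precaution, include nifedipine to show that the plateau depends on L-type channels and can visibly fall.

Commission the search if retigabine reproducibly lowers that plateau, because Kv7 opening could hardly explain it. If it stops the oscillations but spares a nifedipine-sensitive plateau, do not fund the search on this evidence. That outcome would leave other potassium channels or calcium stores as possible targets, but your observation would not require them. I lean towards that second outcome, with only modest confidence, and am much surer that the original result alone does not justify the expense.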